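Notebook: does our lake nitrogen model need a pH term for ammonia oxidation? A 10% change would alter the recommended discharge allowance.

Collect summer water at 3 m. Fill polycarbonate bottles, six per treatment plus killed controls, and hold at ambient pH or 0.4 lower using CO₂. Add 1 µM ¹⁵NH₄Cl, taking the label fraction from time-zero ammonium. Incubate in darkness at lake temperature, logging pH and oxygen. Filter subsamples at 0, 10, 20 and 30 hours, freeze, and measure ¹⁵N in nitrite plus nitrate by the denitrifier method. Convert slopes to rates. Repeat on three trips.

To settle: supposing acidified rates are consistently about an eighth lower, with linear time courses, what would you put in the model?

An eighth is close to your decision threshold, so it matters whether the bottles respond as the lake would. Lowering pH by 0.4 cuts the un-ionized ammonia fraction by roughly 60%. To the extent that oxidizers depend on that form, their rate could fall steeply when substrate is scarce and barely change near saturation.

A modest decline is therefore plausible, but its size in the lake matters only once we know it is real. What does converting a slope to a rate assume? You divide by the time-zero label fraction, as though it held for 30 hours. Meanwhile, bacteria and grazers release unlabeled ammonium, which can appreciably dilute a micromolar pool in warm water. If acidification speeds that turnover, less ¹⁵N reaches the product even with oxidation unchanged.

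Would you notice? Killed controls regenerate nothing, and replicates share the bias. Even a label fraction that gradually halves, lowering the apparent rate by about a quarter, leaves four cumulative points looking nearly straight.

I would leave the pH term out for now. Track ammonium's ¹⁵N fraction at every sampling in both treatments and recalculate with its time average. Only a difference that remains should influence the discharge allowance.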